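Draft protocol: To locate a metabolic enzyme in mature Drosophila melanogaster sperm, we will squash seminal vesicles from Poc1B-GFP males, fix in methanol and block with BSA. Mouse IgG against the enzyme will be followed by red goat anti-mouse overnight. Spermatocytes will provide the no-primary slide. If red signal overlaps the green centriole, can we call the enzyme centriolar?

Comments: The argument rests on two signals coinciding. Overlap establishes where a reagent has settled, but says nothing about what holds it there. When background is concentrated on the structure of interest, a good marker only makes it more convincing.

That is the expected outcome here. Most tested goat and donkey IgG secondaries stain the nuclear base of mature sperm by themselves, partly overlapping the centriole, by an unknown mechanism. Spermatocytes can stay unlabeled, so this draft could assign almost any protein to the centriole and still pass its control. Please revise it to use as little whole mammalian IgG as possible.

1. Substitute an anti-mouse VHH nanobody or chicken IgY secondary. The few tested do not label this site.
2. Incubate overnight at 4 °C. Wash three times for five minutes in PBS with 0.1% Triton X-100, then three times in PBS.
3. Run the secondary alone on mature sperm at identical settings, and require a blank nuclear base.
4. Include matched nonimmune mouse IgG, since the primary might also bind.
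5. Confirm any overlap using tagged enzyme or sperm lacking it.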